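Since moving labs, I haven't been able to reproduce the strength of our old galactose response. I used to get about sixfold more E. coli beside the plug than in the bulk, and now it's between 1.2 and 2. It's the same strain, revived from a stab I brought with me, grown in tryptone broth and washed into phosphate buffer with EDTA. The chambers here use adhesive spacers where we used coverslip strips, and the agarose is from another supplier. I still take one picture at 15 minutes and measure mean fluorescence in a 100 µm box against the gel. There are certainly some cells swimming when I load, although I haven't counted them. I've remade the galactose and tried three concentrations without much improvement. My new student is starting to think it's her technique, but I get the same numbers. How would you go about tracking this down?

I'd suspect the cells first, since stab storage can select poor swimmers. Tell your student that your matching numbers argue against her technique.

Film cells before and after washing, expecting most to swim vigorously. If they're poor beforehand, pick from the leading edge on 0.3% tryptone agar or request the old frozen stock. Grow at 30 °C to an OD600 around 0.5. If washing does the damage, remake the buffer and resuspend gently.

Next, compare galactose, 1 mM aspartate and blank plugs, imaging every three minutes for 30 minutes, since your snapshot may miss the band. If only galactose is weak, try adding 1 mM galactose during growth to induce its binding protein, washing thoroughly. If both are weak despite good swimming, restore coverslip spacers, then the old agarose.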